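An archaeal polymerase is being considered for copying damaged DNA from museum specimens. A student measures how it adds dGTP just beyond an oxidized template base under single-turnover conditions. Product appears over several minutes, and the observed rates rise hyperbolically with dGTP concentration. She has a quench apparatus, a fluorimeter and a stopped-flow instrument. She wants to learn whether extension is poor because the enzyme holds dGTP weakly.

**1. Does the midpoint of her curve answer the question?**

It does not do so alone. In a simple scheme with release much faster than chemistry, the midpoint, K½, equals the net Kd. However, a loosely bound second nucleotide may accelerate incorporation, so that rates go on climbing once the active site is full. The curve can look ideal while K½ is several times, or over ten times, the net Kd. She could wrongly blame weak binding. For now she has a Km.

**2. What should she measure?**

The decisive measurement is binding without reaction. She needs a conformational reporter, such as a fingers fluorophore, that preserves activity and fidelity and gives a signal on damaged DNA. With dideoxy-terminated DNA exceeding enzyme, she titrates dGTP from far below K½, corrects for dilution and inner-filter absorption, and fits the net Kd.

She then runs stopped-flow between tens of micromolar and several millimolar, with free magnesium fixed, and fits kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen. Trapping free dGTP with excess unlabelled enzyme on extendable DNA gives the release rate, which should agree with kopen. The titrated constant should agree with Kground/(1 + kclose/kopen).

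Finally, she repeats the series to completion with a 3′-OH primer and gathers matching quench data, because the dideoxy end could cause part of any discrepancy.

**3. How does she reconcile and report the results?**

She fits all raw traces simultaneously by numerical integration, linking constants across primers only where justified. More equilibrated conformations will not explain a lasting gap, so she then tests a nucleotide-activated route. She checks each parameter with confidence contours and calculates the fraction of product made through that route, which may be small at her working concentrations.

She reports ground-state Kd, net Kd and K½ individually, identifying the primers. Activation remains a model drawn from one polymerase at one mismatch, and her enzyme may show no gap.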